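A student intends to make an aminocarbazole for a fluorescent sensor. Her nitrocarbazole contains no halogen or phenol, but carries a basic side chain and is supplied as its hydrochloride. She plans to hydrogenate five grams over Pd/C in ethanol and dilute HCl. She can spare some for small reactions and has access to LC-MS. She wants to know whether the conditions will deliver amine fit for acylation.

**1. Why would complete conversion be insufficient evidence?**

The crude could contain a second amine. Hydrogenating 7′-nitronaltrindole over Pd/C in HCl buffer produces a monochlorinated version of the intended product. Such an impurity consumes material and could be acylated too. The finding covers that one compound, so for the carbazole it is a possibility to test.

**2. Does having no phenol protect her?**

She cannot count on that. HCl is the probable chlorine source in the naltrindole reaction, but the site and mechanism remain open. Substitution on the phenol ring is one proposal. In another, the intermediate hydroxylamine loses water and takes up chloride on the ring that bore the nitro group. That would require no phenol.

**3. How should she choose her conditions?**

She should first convert a portion to the free base, since the salt would carry chloride into both reactions. She then takes two small Pd/C reductions to completion, one under her planned HCl conditions and one with acetic acid. In positive-ion LC-MS of each crude, she looks for a separate chromatographic peak containing ions 34 and 36 units above the protonated amine, in a 3:1 ratio. This reveals chlorination without showing where or how it occurred.

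If both crudes contain the pair, she should search for chlorinated starting material or stray chloride. If neither does, she can keep her plan and examine the five-gram crude in the same way.

If it appears only with HCl, that acid must go. Raney nickel with hydrazine reduces 7′-nitronaltrindole cleanly and is an option to try, in a hood with the catalyst kept wet, since hydrazine is toxic and the nickel pyrophoric. With a clean acetic acid reaction already in hand, however, she should scale up that version using the free base.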